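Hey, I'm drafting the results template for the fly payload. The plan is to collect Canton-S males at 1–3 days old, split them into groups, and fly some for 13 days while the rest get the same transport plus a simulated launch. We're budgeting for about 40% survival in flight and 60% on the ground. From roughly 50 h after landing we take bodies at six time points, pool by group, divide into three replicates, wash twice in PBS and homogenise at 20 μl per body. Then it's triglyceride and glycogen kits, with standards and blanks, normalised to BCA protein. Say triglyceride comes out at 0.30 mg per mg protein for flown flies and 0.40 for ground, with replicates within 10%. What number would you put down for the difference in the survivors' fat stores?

A typical triglyceride kit responds to glycerol released by lipase, so it also counts free glycerol and partial glycerides, while any sample colour adds absorbance. If fat stores were identical, both groups should read alike unless one of these backgrounds differed. To explain the gap, that difference would have to equal a quarter of the entire ground signal. Free glycerol is normally a minor share in fed adults, and red eye pigment is largely absent if bodies means decapitated flies. A background shared by both groups would slightly shrink the percentage difference, and a lipase-free sample blank accounts for it.

Body size could also matter, because the result is a ratio. With unchanged fat per fly, flown males would need about 33% more protein to bring 0.40 down to 0.30. These males are allocated from one collection after eclosion, when their frame is already fixed, and protein normalisation absorbs most remaining size variation. Flight is unlikely to add a third to their protein, and muscle loss would push the ratio upwards. Since the homogenate volume is fixed per body, the BCA readings will show directly whether protein per fly differs.

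Unequal survival could select for different flies, and at 40% against 60% this may contribute appreciably. It limits any claim that flight depleted fat within individuals, but it does not distort a description of the survivors, which is the quantity requested.

The number to enter is 25% lower triglyceride per unit protein in flown survivors, or −0.10 mg per mg protein (0.30 against 0.40). That gap comfortably exceeds the replicate spread. The entry should give both survival rates and specify that it represents pooled samples collected from about 50 hours after landing, so it includes any recovery on the ground.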